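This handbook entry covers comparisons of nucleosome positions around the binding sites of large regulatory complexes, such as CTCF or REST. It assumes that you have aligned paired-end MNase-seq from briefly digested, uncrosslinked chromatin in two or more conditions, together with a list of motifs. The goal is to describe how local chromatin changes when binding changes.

MNase libraries contain the DNA that proteins shield from cutting. A brief digest leaves linker on many nucleosomes, while bound REST or CTCF sites can yield pieces of about 122–137 bp. A routine 130–200 bp selection may therefore score bound factor as nucleosome. The first two steps matter most.

1. Select 162–188 bp for flanking nucleosomes and, separately, 122–137 bp for the central signal. Exclude 138–161 bp from the flanking profile. Losing the canonical 147 bp reads is acceptable because central fragments can extend into their range.
2. Plot length against midpoint distance from the motif where binding is strongest. Place the nucleosome minimum above the central cluster while preserving the flanks. Whole-genome histograms cannot guide this, because these sites supply too few reads.
3. Use the same windows for comparably digested samples, since digestion alters lengths. Tally each class's midpoints in 10 bp bins, smooth over three bins, and divide by the plotted region's mean. The result describes positioning rather than absolute occupancy.
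4. Look for a short-fragment peak within a gap between long-fragment arrays, which confirms separation. The gap may still conceal fragile nucleosomes, particularly at CTCF sites.
5. Cluster sites by central signal in the bound condition and plot both classes for those clusters throughout, because averages can mask distinct subsets.
6. Perform factor ChIP in every condition and H3 ChIP after light and heavier digestion before assigning identity or inferring loss. Digestion-sensitive central H3 suggests fragile nucleosomes, and arrays alone do not demonstrate binding.

The windows derive from a single protocol and cell line, the particle's identity is unconfirmed, and the error from a broad window is unquantified. Other labs' findings conflict, so always do step 2, and repeat it whenever digestion, fixation or the factor changes. For genome-wide calling or small-footprint factors, about 138–161 bp remains suitable.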